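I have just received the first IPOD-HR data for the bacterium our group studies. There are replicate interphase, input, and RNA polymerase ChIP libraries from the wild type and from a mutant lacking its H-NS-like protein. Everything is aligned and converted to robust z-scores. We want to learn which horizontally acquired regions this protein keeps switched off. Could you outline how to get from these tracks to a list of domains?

Call sustained negative domains as well as positive ones, and verify that the negative ones exist before polymerase subtraction. The assay measures recovery at an interphase, from which some protein-DNA complexes are depleted, possibly because they partition elsewhere. H-NS domains are positive in *Escherichia coli*, yet in *Vibrio cholerae* the AT-rich regions overlapping H-NS binding are often negative. An enrichment caller can therefore give you a believable list that omits much of your protein's territory, however far you relax it.

1. Make two smoothed tracks, using 256 bp and 512 bp windows.
2. Set the threshold at the 90th percentile of the 256 bp track, or the 75th for loose calls. Seed wherever the 512 bp track's median exceeds it over at least 1,024 bp. Extend while the median remains above threshold, and stop at zero crossings.
3. Multiply the scores by −1 and repeat with newly computed thresholds. Store the two classes separately.
4. Look up every negative call in the uncorrected IPOD-versus-input track, and discard those that are not depleted there. Subtraction alone can dig troughs at heavily transcribed genes.
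5. Keep domains with low polymerase occupancy, replicate support, and sufficient uniquely mapped input. Mark poorly mapped repeats as missing.
6. Before any filtering on composition, compare each class with the rest of the genome for AT content, mobile elements, and known binding sites, using length-preserving permutations. View any known silenced islands too, since the sign must be established for your organism and protocol.
7. Measure the mutant within the wild-type boundaries. Your main test is increased polymerase occupancy, together with transcript levels if you can obtain them. A negative domain's score should rise when the responsible protein is lost, so do not demand a fall. Assess domains individually, because an average can hide a responding subset.

Domains without binding or deletion support remain candidates.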